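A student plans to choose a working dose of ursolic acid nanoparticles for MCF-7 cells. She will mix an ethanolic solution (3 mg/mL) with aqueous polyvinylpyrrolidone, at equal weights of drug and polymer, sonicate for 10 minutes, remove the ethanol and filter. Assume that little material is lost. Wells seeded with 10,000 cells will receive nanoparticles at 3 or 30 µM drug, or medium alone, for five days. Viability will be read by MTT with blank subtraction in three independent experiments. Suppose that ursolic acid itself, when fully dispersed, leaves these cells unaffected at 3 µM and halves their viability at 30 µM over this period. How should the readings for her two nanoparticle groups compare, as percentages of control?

The comparison depends on whether the nanoparticles deliver the nominal dose and whether anything else in the preparation affects the cells. Ursolic acid has a molecular weight of about 457, so 3 and 30 µM correspond to about 1.4 and 14 µg/mL. With little material lost, the wells should receive close to those amounts.

Because the control is medium alone, any toxicity from polyvinylpyrrolidone would be attributed to the drug. At equal weights, however, the polymer reaches only about 14 µg/mL, or 0.0014%. It is a largely inert excipient that cells generally tolerate at concentrations roughly a hundred times higher or more. It would have to be unusually potent to shift these readings, even over five days. The ethanol is removed, and any remainder is heavily diluted.

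The particles might also release this poorly soluble drug too slowly to match the fully dispersed material. Here, though, small particles with a water-soluble stabilizer have five days to dissolve, and serum proteins in ordinary growth medium help carry the drug. A modest shift in potency is possible, but loss of the effect is unlikely.

Finally, 10,000 cells could approach confluence in a small well by day five, allowing treated cultures to catch up somewhat. That could compress the difference, but the stated halving already applies to this exposure period, and crowding is unlikely to conceal an effect of that size.

The 3 µM group should therefore read close to 100% of control and the 30 µM group roughly 50%, with the reduction attributable to ursolic acid. Of the two, 30 µM is the working dose for a clear, partial loss of viability, while 3 µM serves as an essentially inactive dose.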